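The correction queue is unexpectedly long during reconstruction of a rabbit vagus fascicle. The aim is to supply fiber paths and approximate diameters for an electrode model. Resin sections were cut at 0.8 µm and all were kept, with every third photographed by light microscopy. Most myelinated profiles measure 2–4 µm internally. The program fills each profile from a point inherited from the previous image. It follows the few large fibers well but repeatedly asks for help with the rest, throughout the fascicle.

The likely cause is the 2.4 µm gap between images. A small interior occupies few pixels, so modest wandering, distortion or misregistration leaves the inherited seed outside it. Widening the gap increases these misses faster than it reduces the image count. Expect something approaching one and a half times the corrections needed for the complete series. The spacing may look safe when tilt is compared with radius, but that comparison assumes straight, uniform fibers.

The main remedy is to restore the omitted sections.

1. Convert inner areas from one image to diameters using d = 2√(area/π). Many values below 4 µm support this diagnosis.
2. Check that axons span about ten pixels, as fewer will mean more hand tracing. Work from grayscale originals, because black-and-white conversion can create holes in sheaths through which fills spill.
3. Photograph and align the missing sections over a short stretch. Follow one set of fibers at full, half and one-third sampling, with the finest included as often as they occur in the fascicle.
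4. Add up the stops over that same length for each run. Rates per image alone do not show which spacing needs the fewest corrections.
5. Unless those totals favor skipping, complete the series at 0.8 µm. Forecast the queue as fibers × images × the stop rate measured at that spacing. Settling for 1.6 µm saves photography but is likely to cost about a third more corrections than using everything.
6. Rerun the tracing, placing circles manually in profiles too small to fill.
7. Before exporting, look for jumps, traces in pale pockets between sheaths, and sudden area changes as percentages of each fiber's mean. Allow for greater fluctuation in small fibers.

These penalties are rough guides from a narrow evidence base, and they describe interruptions rather than working hours. Software that predicts motion may tolerate wider gaps, which steps 3 and 4 will show.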